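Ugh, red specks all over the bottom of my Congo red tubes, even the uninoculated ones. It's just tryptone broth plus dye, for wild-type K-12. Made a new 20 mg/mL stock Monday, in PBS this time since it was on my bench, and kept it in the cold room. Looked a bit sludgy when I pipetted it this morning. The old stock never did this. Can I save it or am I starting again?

I'd start again with a stock made in water. The specks are almost certainly precipitated dye: Congo red aggregates in salt, and 20 mg/mL in cold PBS is asking too much of it. The sludgy stock and specks in uninoculated tubes both fit.

Dissolve the powder at 5 to 10 mg/mL in deionised water, warming gently if needed. Once it has fully dissolved, pass it through a 0.22 µm filter and store it in the dark at room temperature. Add it to room temperature broth while swirling, remembering to adjust the volume for the weaker stock.

If you're short of powder, try diluting Monday's stock tenfold in water and warming it to about 50 °C. It may redissolve, but the concentration will be uncertain now that you've pipetted from the sludge, so check its absorbance against a good stock. Simply filtering out the specks removes an unknown amount of dye.

Don't use the current tubes for measurements, because precipitate pellets with the cells and looks like binding. Before repeating, incubate an uninoculated tube overnight at your assay temperature and spin it. If there's no red pellet, you're ready. If there is, try less dye or tryptone broth without NaCl, which also favours curli production.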